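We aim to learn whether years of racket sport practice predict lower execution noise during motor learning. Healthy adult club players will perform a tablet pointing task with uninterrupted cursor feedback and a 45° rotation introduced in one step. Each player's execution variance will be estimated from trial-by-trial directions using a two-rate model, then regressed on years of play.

The natural first attempt is to hold all noise constant and give the two processes equal planning variance. That misses the growth in variability during training and yields about half again as much execution variance as a model with state-scaled planning noise. Our regression outcome therefore depends on this choice.

We will fit that scaled model, with slow planning variance s² and fast planning variance s² + κ²(m² + P), where κ is estimated. The fast state's mean, m, and variance, P, will be projected from the model and schedule, unconditioned on recorded movements. Because the fast state has not been shown to be the true driver, we will also fit scaling by recent error.

Before examining playing history, we will compare predicted and observed residual variance and lag-one autocovariance, averaged across players in 21-trial windows, alongside AIC. Constant noise will stand if it captures both. Rising variance with falling autocovariance will select varying execution noise. If both rise at onset, as expected, we will run the regression under both planning-noise models and claim an association only if they agree.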